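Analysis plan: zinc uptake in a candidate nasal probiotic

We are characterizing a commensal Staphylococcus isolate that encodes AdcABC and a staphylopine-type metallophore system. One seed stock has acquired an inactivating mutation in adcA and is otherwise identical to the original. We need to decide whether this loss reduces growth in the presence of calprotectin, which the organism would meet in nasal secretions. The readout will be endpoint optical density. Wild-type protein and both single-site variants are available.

Base the decision on wild-type calprotectin, and analyze each variant as a separate metal environment. Although the zinc-only variant looks like the more specific test, it leaves manganese and ferrous iron free. These appear to impede metallophore-mediated zinc uptake, so we could reject the stock for a weakness that native protein never exposes.

Both stocks will grow in one batch of medium with fixed metals and no excess manganese. Doses will range from no inhibition to strong inhibition of the original stock. After blank subtraction, R will be the density with protein divided by the density without. The primary outcome will be 1 − R(mutant)/R(original) at each wild-type dose.

A secondary analysis will compare the two variants at equal concentration, which matches their nominal zinc capacity. A defect confined to the zinc-only variant will be reported as a need for AdcA when other metals remain available. Results will never be pooled across proteins.

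Support for this effect is narrow and its mechanism is inferred, so the secondary analysis will establish whether it occurs in our isolate.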